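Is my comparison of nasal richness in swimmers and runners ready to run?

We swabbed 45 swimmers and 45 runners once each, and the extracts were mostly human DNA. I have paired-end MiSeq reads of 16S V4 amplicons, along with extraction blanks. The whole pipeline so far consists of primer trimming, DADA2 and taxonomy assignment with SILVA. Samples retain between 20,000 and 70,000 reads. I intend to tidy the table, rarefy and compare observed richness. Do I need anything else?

Your usual approach is appropriate. Nasal richness needs an extra check when host-rich shotgun reads are aligned to a human genome for removal before profiling. There, very-sensitive-local Bowtie2 with unpaired mates can reduce Sylph species counts by roughly two-thirds while overall composition hardly changes, so counts should be reported under both default and sensitive filters.

You sequenced 16S amplicons, and your pipeline never aligns them to a human genome. There is no host filter whose stringency could alter your counts, so proceed as follows.

1. Review read retention through quality filtering, merging and chimera removal. Confirm that both groups were processed with the same settings.
2. Remove variants assigned to mitochondria, chloroplasts or eukaryotes, along with those unassigned at domain level. This is the ordinary way to handle off-target amplification.
3. Use the blanks to identify likely reagent contaminants. Nasal swabs contain little bacterial DNA, so contaminants can contribute noticeably to richness.
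4. Plot rarefaction curves from the cleaned table. Choose a common depth at which the curves have largely flattened and most samples remain.
5. Subsample repeatedly to that depth and average each person's observed variant count. Calculate Shannon diversity at the same depth as a companion measure.
6. Compare swimmers with runners using a Wilcoxon rank-sum test. Use regression if you need to adjust for age, recent antibiotics or extraction batch.
7. Report the difference with a confidence interval, together with the depth and any excluded samples. Call the outcome amplicon sequence variant richness, because V4 often cannot distinguish closely related species.

You do not need to add a Bowtie2 step or produce two differently filtered versions of these reads.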